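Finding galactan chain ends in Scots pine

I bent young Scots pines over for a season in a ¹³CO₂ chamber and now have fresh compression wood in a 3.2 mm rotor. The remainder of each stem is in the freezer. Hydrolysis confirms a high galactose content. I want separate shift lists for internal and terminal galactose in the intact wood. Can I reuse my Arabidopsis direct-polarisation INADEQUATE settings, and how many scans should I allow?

More scans will not fix the difficulty, which is linewidth. Your Arabidopsis settings pick out mobile galactan. In compression wood, however fresh, the chains are comparatively immobile and disordered, so their signals spread underneath cellulose. Even cross-polarisation INADEQUATE will leave gaps.

Go back to those stems and pack a second rotor with opposite wood, which is poor in galactan. On each sample, collect a 2D cross-polarisation proton-driven spin diffusion spectrum with 30 ms mixing, 1 ms ramped contact and 2 s recycling, and process them alike. With mixing this short, a slice through C4 mostly shows carbons of the same residue.

For internal galactose, take the 78.5 ppm slices and compute compression − k × opposite. Repeat at 69.5 ppm for terminal galactose. Choose k initially to cancel cellulose at 89 ppm, and believe only peaks that hold their positions when you adjust it. Check both traces for a full galactose pattern. Internal residues should show broad signals near 105, 72–76 and 62 ppm. The reference is imperfect, so these intensities cannot give you chain length.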